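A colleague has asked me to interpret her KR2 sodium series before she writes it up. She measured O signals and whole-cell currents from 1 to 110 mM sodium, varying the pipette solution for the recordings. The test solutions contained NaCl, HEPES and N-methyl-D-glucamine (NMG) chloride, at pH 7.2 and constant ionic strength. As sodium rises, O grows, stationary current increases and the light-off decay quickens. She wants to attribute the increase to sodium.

Curves like these arise when a pump loads faster as its substrate becomes plentiful. Attribution gets complicated if KCl makes up the balance, because KR2 weakly pumps potassium too. Her solutions use non-transported NMG and contain no potassium, so that contribution is absent. The pH is fixed, and the currents independently support the spectra. I'll plot the responses against sodium and assign the increase to sodium, as she proposed. Low-sodium behaviour varies between reports, so I'll check the bottom of the curve against her own traces while fitting.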